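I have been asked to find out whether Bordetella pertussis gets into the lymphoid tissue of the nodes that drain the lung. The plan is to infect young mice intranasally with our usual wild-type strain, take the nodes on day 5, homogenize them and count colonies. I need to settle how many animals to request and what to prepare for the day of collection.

A quick answer from plates could place the bacteria in tissue they never entered. With some strains that make active pertussis toxin, day 5 nodes give a hundred or more colonies, although sections show organisms only on the capsule or in neighboring tissue. My plates will tell me what is alive, so I need something else to tell me where it sits.

That means extra mice, giving matched nodes for imaging on the same day. I will stain cryosections with pertussis antiserum, anti-B220, anti-CD3 and DAPI, and tile each whole section at 40×. My tally needs four columns: B-cell zone, T-cell zone, on or just under the capsule, and surrounding tissue. Antiserum picks up debris too, so only intact bacteria will count as evidence of entry.

I also have to look hard enough. Colonies per node multiplied by the fraction of node volume imaged gives the sightings I should expect if they were all inside. If that is just one or two, I will cut at more depths. I am requesting animals for both plating and imaging.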